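In RNA stains of whole mouse embryos, a weakly expressed gene can seem to switch on late in facial regions such as the jaw. Yet thin frozen sections can show it already active at an earlier stage. Possibly the probes struggle to enter dense facial tissue, and adding more probe leaves the jaw blank. My general note is that a weak response can reflect how little of an agent gets inside, and that supplying more outside need not help.

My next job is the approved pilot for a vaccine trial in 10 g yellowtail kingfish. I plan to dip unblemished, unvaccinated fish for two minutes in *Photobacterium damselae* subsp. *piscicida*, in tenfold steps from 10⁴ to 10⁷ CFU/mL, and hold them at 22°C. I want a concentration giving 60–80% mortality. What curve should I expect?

I too would be applying something to an unopened specimen and judging the interior by its response. The bacteria correspond to the probe, skin and mucus to the dense tissue, and deaths to the stain. I should therefore suspect that susceptible fish will look resistant, leaving too few control deaths for any vaccine to prevent.

The embryos can't give me the curve, but in kingfish it is known, on limited evidence, to be low and erratic right up to 10⁷ CFU/mL, probably through poor entry. Titration is unlikely to rescue it, whereas a small wound makes mortality dose-dependent.

Once approval covers wounding, I'll anesthetize each fish, make one 1–2 mm tail cut and immerse it promptly. I'll use about twenty fish per dose across two tanks, with intact fish for comparison, and expect my target near 10⁶–10⁷ CFU/mL. Unlike sectioning, cutting could hide something I care about, namely protection at the skin. In the trial itself, marked groups can share tanks, but although uninjured fish rarely catch this infection from neighbors, cut ones may, so I'll keep cut, sterile-bath controls both there and on separate water.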